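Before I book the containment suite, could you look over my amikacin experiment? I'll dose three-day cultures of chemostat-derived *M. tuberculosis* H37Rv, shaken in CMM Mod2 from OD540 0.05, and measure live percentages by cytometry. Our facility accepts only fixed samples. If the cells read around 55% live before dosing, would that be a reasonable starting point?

Most people would blame fixation and carry on, but 55% is too low. Cultures like yours read about 90–95% calcein-only, declining after roughly day four.

Incubate with fresh calcein violet-AM and Sytox green for an hour at 37°C in darkness, then pellet and fix, following your validated inactivation rules. Take the calcein cutoff from unstained cells, the live Sytox boundary from stained young untreated cells, and the dead gate from stained heat-killed cells. At 55%, hold the amikacin and inspect gates, culture age, dye freshness and clumping. Dose once the baseline is around 90%.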